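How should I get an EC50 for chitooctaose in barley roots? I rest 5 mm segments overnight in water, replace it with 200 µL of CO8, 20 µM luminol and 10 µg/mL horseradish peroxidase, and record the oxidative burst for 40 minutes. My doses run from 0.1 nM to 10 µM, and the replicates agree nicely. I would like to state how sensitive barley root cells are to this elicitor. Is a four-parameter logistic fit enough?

Fitting against the pipetted dose is standard, but it assumes that the dose lasts. Root chitinases cut CO8 into weaker elicitors, making cells look less sensitive. Medicago roots can destroy about half within 10 minutes, and rinsing is unreliable because tissue keeps secreting enzymes.

Repeat the series in two sets. Pretreat one for 30 minutes with the chitinase inhibitor acetazolamide at 1 mM, and, crucially, include 1 mM in the CO8 mixture too. Give the other solvent alone. Match pH and DMSO, aiming for 0.1%, and confirm that the inhibitor dissolves. Subtract each set's CO8-free blank, fit with separate maxima and report both EC50 values. The protected one should be nearer cellular sensitivity, although some loss continues.

In Medicago, this treatment strengthens the burst and makes calcium responses quicker and more sensitive. Barley may differ, so follow CO8 in the bath by MALDI-TOF, and drop the inhibitor if loss without it is negligible. Since acetazolamide also inhibits carbonic anhydrases, check whether it changes flg22 responses or tissue-free peroxide luminescence.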